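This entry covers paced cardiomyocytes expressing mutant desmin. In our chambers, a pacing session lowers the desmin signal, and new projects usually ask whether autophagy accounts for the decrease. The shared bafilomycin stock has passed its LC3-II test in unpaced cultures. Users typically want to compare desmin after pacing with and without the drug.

Calling desmin loss autophagy-independent could be wrong, because pacing may erase most signs of bafilomycin's block. Evidence is sparse, so check your cultures.

1. Run drug and vehicle, both paced and unpaced, because unpaced tests miss interference.
2. Leave the drug on and harvest immediately after pacing, before markers can rebound.
3. Confirm that the drug raises normalized LC3-II without pacing, establishing your reference.
4. Divide the paced drug-minus-vehicle difference by the unpaced difference. Values convincingly below one leave the block unverified, so validate another blocker during pacing before excluding autophagy.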